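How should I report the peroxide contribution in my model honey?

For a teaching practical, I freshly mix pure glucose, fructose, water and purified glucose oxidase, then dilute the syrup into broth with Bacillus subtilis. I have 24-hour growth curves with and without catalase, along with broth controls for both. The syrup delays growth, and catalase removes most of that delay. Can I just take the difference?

Yes, you can. That difference can overstate peroxide activity when a sample contains substantial methylglyoxal, as manuka does, because catalase can weaken its inhibition too. Those samples need matched methylglyoxal controls with and without catalase. Your fresh mixture has no meaningful source of methylglyoxal, so you do not need them.

Find when each culture reaches 10% of the untreated maximum blank-corrected OD, and subtract the time for its corresponding broth control. The peroxide share is the delay without catalase minus the delay with it, divided by the delay without it.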